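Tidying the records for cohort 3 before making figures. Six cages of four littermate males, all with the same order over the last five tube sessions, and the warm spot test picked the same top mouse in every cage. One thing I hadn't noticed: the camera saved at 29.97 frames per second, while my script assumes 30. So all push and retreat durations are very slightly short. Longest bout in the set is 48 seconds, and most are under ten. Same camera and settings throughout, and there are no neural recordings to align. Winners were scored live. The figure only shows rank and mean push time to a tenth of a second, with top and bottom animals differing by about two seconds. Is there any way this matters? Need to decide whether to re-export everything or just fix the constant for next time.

It doesn't matter here, so just fix the constant for next time. Your durations are short by 0.1%, which is 0.048 seconds on the longest bout, under 0.01 seconds on most, and about 0.002 seconds on the difference between top and bottom animals. At worst, a mean sitting on a rounding boundary could change its last digit. The ranks were scored live, and scaling every duration equally leaves your statistical comparisons unchanged.

Set the rate to 30000/1001, or have the script read it from each video, note that cohort 3 was processed at 30, and go ahead with the figures.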